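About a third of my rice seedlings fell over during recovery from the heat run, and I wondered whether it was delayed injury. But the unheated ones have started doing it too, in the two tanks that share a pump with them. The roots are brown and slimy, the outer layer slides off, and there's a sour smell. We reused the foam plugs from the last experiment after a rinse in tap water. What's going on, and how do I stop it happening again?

This is almost certainly infectious root rot, most likely Pythium or a similar water mould, with bacteria adding the smell. Delayed heat injury wouldn't affect unheated plants. The plugs are the likeliest source, with warm solution favouring the rot and the pump spreading it. Poor aeration can contribute, so check the flow too.

To confirm it, send freshly affected roots to a plant clinic before cleaning. Round, thick-walled spores in the outer root tissue under a microscope would support Pythium.

I'd restart, since survival scores from that loop can't be trusted:

1. Discard the plants, solution, plugs and air stones from all connected tanks, and use new plugs every run, because foam is hard to disinfect.
2. Scrub the tanks, lids and pump, circulate a 1 in 10 dilution of household bleach for 30 minutes, and rinse thoroughly. Replace slimy tubing.
3. Disinfect seed in about 1% sodium hypochlorite for 15 minutes, then rinse well.
4. Give each tank its own solution and aeration, which also makes your replicates independent.
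5. Keep solution shaded and around 25°C outside the treatment, renewing it weekly and straight after heating.

Before the next heat run, grow spare seedlings in the cleaned system for two weeks. If their roots don't stay firm and pale, test the water supply and try another seed lot.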